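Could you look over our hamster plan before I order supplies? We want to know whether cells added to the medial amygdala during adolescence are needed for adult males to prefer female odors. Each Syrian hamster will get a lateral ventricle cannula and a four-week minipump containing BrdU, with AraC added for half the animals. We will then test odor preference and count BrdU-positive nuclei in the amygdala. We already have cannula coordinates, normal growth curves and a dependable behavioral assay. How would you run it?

Take the BrdU out of the pump, and confirm that AraC works in the amygdala before committing animals to behavior. In rats, ventricular infusion of these drugs acts mainly on progenitors beside the ventricles. Even over four weeks, it appears neither to label nor to reduce new cells in the medial amygdala, probably because the drugs are cleared before traveling far. You could end up with nearly blank control sections and normal behavior in animals whose amygdala was never affected. The evidence is qualitative and comes from rats, so check it in hamsters as follows.

1. Assume that ventricular delivery misses your progenitors unless you know that they divide beside a ventricle.
2. Set up a pilot with pumps containing either AraC or vehicle.
3. Inject both groups with BrdU intraperitoneally once daily throughout the infusion. A customary range is 50–200 mg/kg. Find the lowest dose that gives reliable counts while keeping animals on your growth curves. Injections catch only some divisions, so the counts are relative.
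4. Count the medial amygdala and a periventricular positive control, such as the anteroventral periventricular nucleus.
5. For each region, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).
6. If both regions show knockdown, begin the main experiment. If neither does, check the cannula, pump and dose. If only the control region does, the pump works but probably misses the amygdala's progenitors. In that case, try local infusion and validate it separately, or choose another target.

Do not skip the pilot just because injections give you good staining. They fix the labeling and do nothing to extend the reach of AraC. Unchanged odor preference can tell you about new amygdala cells only after you have shown that their number fell.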